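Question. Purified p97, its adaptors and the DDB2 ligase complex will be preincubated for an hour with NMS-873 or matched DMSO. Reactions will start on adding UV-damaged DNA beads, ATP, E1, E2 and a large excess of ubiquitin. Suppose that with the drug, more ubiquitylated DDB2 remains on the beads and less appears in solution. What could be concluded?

Model answer. A solvent effect is excluded by the matched DMSO. Removal is blocked ahead of the trigger, an arrangement that can exhaust a recyclable component before it is needed. In cells, p97 or proteasome inhibitor pretreatment can suppress UV-induced ubiquitylation, probably because old conjugates sequester ubiquitin, so retained DDB2 may carry less of it. Results vary between labs, and cellular work needs that checked.

Depletion, however, requires a limited pool that is consumed during the wait. These tubes contain neither ubiquitin nor E1 during preincubation, and both receive fresh ubiquitin in excess at the start.

The ordinary reading therefore stands: in this system, p97 activity promotes release of ubiquitylated DDB2 from damaged DNA.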